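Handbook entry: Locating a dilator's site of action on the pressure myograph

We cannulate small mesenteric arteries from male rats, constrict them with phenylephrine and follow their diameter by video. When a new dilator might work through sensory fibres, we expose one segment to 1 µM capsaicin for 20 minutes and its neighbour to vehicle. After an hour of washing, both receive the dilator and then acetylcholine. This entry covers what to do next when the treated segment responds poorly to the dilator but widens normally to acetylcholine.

Measure nitric oxide (NO)-dependent dilation separately before assigning the lost response to nerves. Capsaicin releases calcitonin gene-related peptide (CGRP), which can almost stop stimulated endothelial NO synthesis within an hour. Prostanoids take over and hyperpolarization continues, so acetylcholine still widens the artery. Extra washing may not help, because NO synthase expression falls by three hours.

Pair every step with a time-matched vehicle control.

1. Expose the NO component, which is the essential check. Apply 10 µM indomethacin for 15 minutes and keep it present to block prostanoids. Constrict with 70 mM KCl, replacing equimolar sodium, to prevent hyperpolarization. Give 100 nM acetylcholine for one minute, both before capsaicin and at the dilator's scheduled time. Use spare segments, since potassium stimulates nerves.

2. Apply the NO donor SNAP at 300 nM for two minutes. Normal dilation here, with a weakened response in step 1, locates the deficit in the endothelium. Keep these segments in the report, because this is a treatment effect.

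3. Test the dilator on phenylephrine tone with and without 100 µM nitro-L-arginine, applied for at least 45 minutes, to learn how much it needs NO. Include indomethacin, since blockade beyond an hour also recruits prostanoids.

4. With both inhibitors and matched tone, calculate percentage dilation after vehicle minus that after capsaicin. Neither group now makes NO, so a remainder supports nerve involvement. No remainder fits either NO loss or nerves acting in series with NO.

5. Seek agreement without capsaicin, using the antagonist CGRP(8–37) at 300 nM. Alternatively, take arteries seven days after applying 10% phenol to the superior mesenteric artery, with sham controls. Confirm that capsaicin dilation is gone and CGRP dilation remains. Phenol also injures sympathetic fibres.

The evidence comes from one laboratory's perfused male rat mesenteries, so let steps 1 and 2 confirm it in your segments. Until the controls are complete, write "capsaicin-sensitive" and name both possible mediators.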